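Water diffuses about four times faster in spinal fluid than in white matter, so a little fluid distorts a brain scan. I read that enlarged ventricles may both do this and dilute fluid proteins, possibly manufacturing a link between proteins and tissue damage. Analysts therefore fit with and without ventricular size. Any index with a second input could mislead similarly.

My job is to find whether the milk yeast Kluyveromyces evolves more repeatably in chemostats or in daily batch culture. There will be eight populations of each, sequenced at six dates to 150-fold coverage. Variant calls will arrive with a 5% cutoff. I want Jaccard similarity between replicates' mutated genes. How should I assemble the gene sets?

My index has a second input too. Private mutations seen once are my ventricles: they expand the total gene count without adding shared genes. Whichever regime produces more will seem less repeatable, and I can't yet say which.

The cutoff won't catch brief excursions, and subtracting chance overlap won't undo dilution. I'll count detections mutation by mutation, so two unrelated blips in one gene can't imitate persistence. Then I'll make full sets and sets requiring two detections, without demanding fixation, and test each by permuting populations. Just as adjusting for ventricles can remove real degeneration, filtering may discard real adaptation, so I'll report both, basing claims about lasting change on the persistent sets.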